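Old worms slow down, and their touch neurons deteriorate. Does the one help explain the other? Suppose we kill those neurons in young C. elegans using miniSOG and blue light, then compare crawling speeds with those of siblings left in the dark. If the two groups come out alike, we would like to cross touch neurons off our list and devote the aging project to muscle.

First, race those dark carriers against transgene-free siblings and wild type, using undisturbed hermaphrodites on food. Worms with miniSOG in their touch neurons can crawl poorly without any illumination. That comes from a single strain, and labs get different results, so you check your own. If both of your groups are already impaired, their agreement tells you nothing about what the neurons contribute, and you could discard a real cause of slowing. Should the dark carriers trail either reference, keep touch neurons in the aging project and retest with another line or acute silencing.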